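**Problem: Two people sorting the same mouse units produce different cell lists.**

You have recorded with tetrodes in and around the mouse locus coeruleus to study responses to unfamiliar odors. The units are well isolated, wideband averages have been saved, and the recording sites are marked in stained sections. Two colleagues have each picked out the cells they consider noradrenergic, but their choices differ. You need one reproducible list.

**Likely cause:** They may be judging breadth or looking for a notch. Putative noradrenergic spikes can be smooth, and ordinary spikes can last just as long. A slow ordinary spike keeps its proportions, however, whereas the noradrenergic type has a trough that lags disproportionately.

**Remedy:** Pass all averages through the same 0.3–3 kHz filter and turn the main peak upward. Using one onset rule, time the return to baseline after the peak (D2) and the subsequent trough (D3), both from onset. Calculate D3/D2. Expect roughly 1.5 for ordinary cells, and provisionally flag anything above about 1.7, notched or not.

That threshold rests on limited glass-electrode work around rat A7, so recalibrate it for your mice and tetrodes. Plot a histogram of the ratios without viewing the odor responses, and put the boundary in the gap. List a flagged cell as putative noradrenergic only if its site lies among tyrosine hydroxylase-positive neurons.

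**If the problem persists:** A histogram with no gap does not justify a split. Definite identification calls for separate recordings with juxtacellular labeling.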